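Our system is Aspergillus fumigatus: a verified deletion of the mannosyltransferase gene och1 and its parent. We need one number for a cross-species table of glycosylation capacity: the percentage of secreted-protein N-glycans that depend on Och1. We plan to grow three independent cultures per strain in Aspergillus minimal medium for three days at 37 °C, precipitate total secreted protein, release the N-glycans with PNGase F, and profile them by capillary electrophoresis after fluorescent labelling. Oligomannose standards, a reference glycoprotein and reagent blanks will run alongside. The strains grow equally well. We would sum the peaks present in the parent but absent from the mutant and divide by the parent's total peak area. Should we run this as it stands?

The verified deletion, equal growth, replication and standards make the strain comparison credible. PNGase F is also suitable, since fungal oligomannose glycans lack the core fucose that blocks it.

The calculation is less secure. Och1 adds a mannose that permits further extension, but short products can overlap with glycans made independently of it, including galactofuranose-bearing forms. A peak falling from 15% to 5% would count as zero under the proposed rule.

The larger question is whether this culture displays the enzyme's capacity. Assuming the usual 1% glucose and a yield near 0.5 g per gram, the medium supports only about 5 g of biomass per litre, which a shaken culture at 37 °C can reach within two days. A three-day harvest therefore risks sampling starved mycelium and proteins exposed for a day or more to secreted mannosidases. Trimming could make parent and mutant look alike, and a reference glycoprotein processed alongside would not reveal it.

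Earlier harvesting would reduce that loss, but would not ensure that extended chains were made. Their abundance depends on which proteins are secreted, GDP-mannose supply and transferase activity, all of which can vary with the medium. Equal growth is entirely compatible with Och1 being barely used in minimal medium. The plan could thus return a reproducible value near zero that readers would mistake for a property of the species.

I would not run it as it stands. First compare both strains in minimal and a rich, glycoprotein-free medium, harvesting while glucose remains, and score quantitative losses in normalized peak area rather than disappearance alone. Enter a single percentage only if the media agree, and otherwise report the values with their growth conditions.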